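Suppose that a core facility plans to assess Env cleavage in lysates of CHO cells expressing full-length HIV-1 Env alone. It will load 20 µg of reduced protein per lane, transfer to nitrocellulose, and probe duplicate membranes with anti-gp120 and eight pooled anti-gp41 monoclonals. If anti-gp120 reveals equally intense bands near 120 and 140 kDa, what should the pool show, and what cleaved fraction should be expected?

This design assumes that a target is equally detectable alone and within something larger. Recognition depends on local features, however, and a form that doesn't present them is scored as missing. Brain tissue offers an example: sections negative with a sensitive metal stain often contain metal by mass spectrometry, probably in compounds that the stain cannot develop.

Here the potentially hidden form is uncleaved gp160. In virion samples, an anti-gp41 pool can give a strong free gp41 band and still miss probable precursor near 140 kDa. This behaviour is unexplained, and can only be suspected in CHO lysates. The pool may thus show gp41 alone, suggesting complete cleavage, when equal gp120 and precursor bands would mean about half.

The facility should provisionally count the upper band as precursor and test that assignment. After verifying the epitope, it should probe with 2F5, directed at the membrane-proximal external region, at 2 µg/ml. Env-free lysate controls for specificity, and a comparable amount of known gp160 must be visible for a blank to count. Even weak staining of the upper band, with none of the lower, favours precursor.

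Complete PNGase F digestion of denatured, reduced lysate should then give anti-gp120 products near 60 and 90 kDa, whereas gp120 glycoforms should converge near 60. GNA lectin can add support once Env is separated from cellular glycoproteins. If the checks agree, report roughly 50% cleavage, calculated from anti-gp120 intensities.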